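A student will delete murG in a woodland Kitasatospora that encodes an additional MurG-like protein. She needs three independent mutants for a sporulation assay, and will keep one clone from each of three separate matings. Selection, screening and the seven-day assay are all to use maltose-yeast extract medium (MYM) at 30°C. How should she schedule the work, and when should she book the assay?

Model answer: Sibling clones are no concern, since each comes from its own mating.

The timetable assumes, however, that the assay medium will also deliver the mutants. A wall mutant can be unobtainable under conditions in which it would later thrive, so repeating the same selection may only repeat the failure. All three matings could leave her with nothing to assay and an apparently essential gene.

In K. viridifaciens, murG deletions must first be selected on high-sucrose LPMA, although they subsequently grow normally on MYM. The cause is unknown, so her species needs testing.

She should split each mating between MYM and LPMA (20% sucrose) from the outset, with a dispensable gene deletion as a control. She should allow up to two weeks for selection, plus time for restreaking and screening without changing medium. Only when sensitive PCR shows no intact murG should she fix the assay date, moving any LPMA mutants promptly to MYM for their seven days.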